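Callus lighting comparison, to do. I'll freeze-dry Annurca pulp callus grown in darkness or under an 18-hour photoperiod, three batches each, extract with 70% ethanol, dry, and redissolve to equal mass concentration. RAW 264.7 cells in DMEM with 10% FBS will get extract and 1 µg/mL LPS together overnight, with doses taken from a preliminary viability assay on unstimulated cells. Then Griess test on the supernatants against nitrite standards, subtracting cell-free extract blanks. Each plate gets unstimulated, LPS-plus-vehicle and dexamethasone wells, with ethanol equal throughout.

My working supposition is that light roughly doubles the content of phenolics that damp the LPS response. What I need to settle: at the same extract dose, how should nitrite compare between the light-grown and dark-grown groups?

The Griess reaction works best in a clear sample where nothing else absorbs near 540 nm or competes for nitrite, and a plant extract could depart from both conditions. Light-grown callus may contain anthocyanins or other pigments, but your cell-free blanks correct for these, provided each extract and dose goes through the same acidic reagent. Nitrate carried over from the callus medium does not react without a reduction step, and the blanks also cover any contaminating nitrite.

Phenolics can scavenge nitric oxide or consume nitrite in acid, which a blank would not reveal. As a rough estimate, 100 µg/mL of extract containing 1% phenolics supplies about 3 µM, against perhaps 20 to 50 µM nitrite from stimulated cells. That is unlikely to dominate, although it could matter with much richer extracts or doses near a milligram per millilitre. Spiking nitrite into medium containing your top dose would check for interference with detection.

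Your viability screen also omits LPS, so the combination might leave fewer cells. To mimic a 30% drop in nitrite, however, the light-grown extract would need to cause a comparable extra loss of cells, early in the incubation. That is unlikely overnight at doses comfortably below toxicity, and a viability reading on the cells left after collecting the supernatant would confirm it.

On your supposition, the light-grown extract should give less nitrite than the dark-grown extract at the same dose, with both below LPS plus vehicle at active doses. It should behave like roughly twice as much dark-grown extract, so its half-inhibitory concentration should be about half as large. Nitrite itself need not halve. On a simple inhibition curve, a dose leaving 50% of the LPS response with dark-grown extract would leave about 33% with light-grown extract, and the groups would converge at very low and saturating doses.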